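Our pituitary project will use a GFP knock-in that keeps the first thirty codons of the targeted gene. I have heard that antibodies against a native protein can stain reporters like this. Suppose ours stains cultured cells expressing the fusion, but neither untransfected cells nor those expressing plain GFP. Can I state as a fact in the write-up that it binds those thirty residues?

A hasty write-up would confuse recognizing the fusion with locating the epitope. Those controls would show that our fusion causes staining, as is known for a retinal BAC reporter. The retained residues would be the likeliest target, but the fusion also brings a linker, and plain GFP doesn't control for that. Either way, overlap with GFP couldn't establish fidelity. I would write, "The antibody recognizes the fusion, probably through its native fragment," and assess population agreement by comparing GFP in knock-ins and native protein in wild types against an independent cell-type marker.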